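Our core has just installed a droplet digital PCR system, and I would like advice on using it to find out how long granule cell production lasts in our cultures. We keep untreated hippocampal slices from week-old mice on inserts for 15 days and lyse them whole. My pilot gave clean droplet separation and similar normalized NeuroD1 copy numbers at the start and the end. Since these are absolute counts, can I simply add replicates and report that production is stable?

The detail that matters is that your NeuroD1 copies come from whole slices that have lived in culture. In that material, the transcript can remain close to its initial abundance while the output of new granule cells shrinks about tenfold. Its link to differentiating progenitors in vivo does not carry over to this measurement. Droplets count the same RNA that qPCR detects, so more replicates would only make a misleading answer more precise.

1. Switch to a DCX assay. If you have enough RNA, add Hes5, which reflects the Notch signaling that maintains stem cells.

2. Lyse baseline slices straight after cutting, and collect others at about 1, 3, 7 and 15 days. Use several independent pools of four to six slices each time. Waiting for cultures to recover would miss most of the change.

3. Divide target concentration by reference concentration in each sample, using the Poisson-corrected copies per microliter. Ribosomal protein S12 is a possible reference, but check its stability. Percentage of baseline is 100 × sample ratio ÷ mean day 0 ratio.

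4. Look for both targets to be near half on day 3 and at 20–30% later. These are provisional guides from sparse qPCR evidence, and your medium may shift them. They understate the neuronal decline and cannot be turned into production rates.

5. Expose sister cultures to BrdU for 48 hours, beginning on either day 0 or day 7. Fix each set 14 days after its pulse, and count cells positive for both BrdU and Prox1 per dentate area. Discard any assay that remains flat as the counts drop.

6. Examine fresh age-matched tissue to assess normal development, and stain for activated caspase-3 to assess progenitor death.

If you later add drugs, validate again. Anti-inflammatory treatment can make DCX disagree with other readouts, so any apparent rescue needs counts of newly born cells.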